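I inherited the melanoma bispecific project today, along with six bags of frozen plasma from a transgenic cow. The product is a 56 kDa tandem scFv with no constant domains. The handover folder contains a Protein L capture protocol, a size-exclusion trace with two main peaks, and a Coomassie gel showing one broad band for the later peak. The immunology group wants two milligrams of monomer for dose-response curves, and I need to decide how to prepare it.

Protein L eluates from cow plasma can contain bovine IgG, albumin–product complexes and a kappa-chain species near 50 kDa, even though the resin is listed as ignoring bovine immunoglobulin. The kappa species follows monomer through sizing, so my broad band could be two proteins.

Having no Fc works in my favor, because Protein G should hold the IgG and let my product go. I will precipitate at 50% ammonium sulfate saturation, redissolve in PBS, capture on Protein L, neutralize the acid eluate and exchange into PBS at pH 7.2. Then comes Protein G, where I must save the unbound material. ELISA will give me removal as 1 − (IgG mass after / IgG mass before), and I will track product losses alongside it.

I cannot count on that column for the other two contaminants. After Superdex 200, I need silver-stained 8% gels with roughly 500 ng per fraction, both unreduced and reduced. A shift from 50 to 25 kDa would indicate light-chain dimers. Product and albumin blots will guide pooling away from the dimer shoulder. Any lingering kappa means the immunologists need an antigen-negative control.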